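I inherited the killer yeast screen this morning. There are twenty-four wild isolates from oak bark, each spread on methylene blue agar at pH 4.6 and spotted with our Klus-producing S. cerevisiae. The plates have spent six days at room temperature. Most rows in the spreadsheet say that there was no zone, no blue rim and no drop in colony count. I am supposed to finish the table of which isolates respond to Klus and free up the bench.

The routine move would be to call the triple negatives nonresponders, but those three tests share a blind spot. Each detects only death or inhibition. A late, raised white ring of viable, elongated cells would escape them all, and I might mistake it for heavy lawn.

So the plates stay. I have no proven halo-forming pair to time this by, so I'll try reading every other day until day fourteen, knowing that is a guess.

Above all, I need cell shapes. I'll suspend lawn from next to each spot and from far away in buffered saline, even where I see no ring, and get elongated-to-normal ratios in the counting chamber. I'll define "elongated" before looking and measure survival separately.

Could depleted nitrogen fool me? Yes, so I'll set up about ten independent repeats with a cured derivative alongside, after confirming that it lacks the satellite RNA and no longer kills. I can't pin a ring on Klus if both spots have one.

For today, those rows say "no killing detected; morphology not assessed."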